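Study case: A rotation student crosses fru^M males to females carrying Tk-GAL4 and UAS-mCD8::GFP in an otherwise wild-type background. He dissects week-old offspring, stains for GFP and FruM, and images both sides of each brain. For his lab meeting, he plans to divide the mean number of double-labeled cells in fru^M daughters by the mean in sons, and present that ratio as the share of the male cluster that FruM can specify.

The daughters carry a wild-type allele opposite fru^M.

1. How does that affect his ratio? It understates what FruM can specify, because fru^M/+ females develop an incomplete Tk-GAL4 cluster.

2. Which females should he count? He should breed fru^4-40 into his reporter stock and count fru^M/fru^4-40 daughters, which match males. Both female genotypes have one FruM-producing copy, so equal copy number does not make them interchangeable.

3. Could fru^FLP replace the deficiency while also labeling the cells? No, it is hypomorphic rather than null. Any recombinase should come from outside the locus, as Otd-nls:FLPo does.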